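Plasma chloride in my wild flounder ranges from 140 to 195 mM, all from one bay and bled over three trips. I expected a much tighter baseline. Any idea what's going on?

My best bet is capture and holding stress, which raises chloride in seawater. Resting flounder usually sit around 140 to 160 mM. Plot the values by trip, then check these in order:

1. If chloride rises with time from capture to bleeding, or with skin damage, use short sets and bleed within minutes.
2. If trips differ, suspect salinity, temperature or assay batch. Record bottom conditions and rerun samples from all trips together.
3. If small or older samples read highest, suspect evaporation. Spin promptly and freeze in small O-ring tubes.

Rerun the extremes with a standard, adding sodium and osmolality, since high chloride alone suggests assay error. If the spread remains unexplained, hold eight fish at bay salinity for a week or two and bleed them quickly for a resting baseline.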